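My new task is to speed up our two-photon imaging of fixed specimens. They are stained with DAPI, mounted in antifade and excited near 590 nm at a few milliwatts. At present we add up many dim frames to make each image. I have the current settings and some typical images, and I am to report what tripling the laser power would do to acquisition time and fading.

I shouldn't borrow the cubic bleaching rule, which predicts 27 times faster fading. Fixed DAPI here probably has a bleaching exponent b between 1 and 2, and a signal exponent s near 1.7. Tripling therefore means 3–9 times faster fading but up to 6.5 times fewer frames. Bleaching at equal counts scales as 3^(b−s), about 0.5–1.4, so it is roughly unchanged unless signal saturates. The evidence is slim, so I will budget high and measure signal and fading rate on fresh fields at three powers, taking both exponents from log–log slopes.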